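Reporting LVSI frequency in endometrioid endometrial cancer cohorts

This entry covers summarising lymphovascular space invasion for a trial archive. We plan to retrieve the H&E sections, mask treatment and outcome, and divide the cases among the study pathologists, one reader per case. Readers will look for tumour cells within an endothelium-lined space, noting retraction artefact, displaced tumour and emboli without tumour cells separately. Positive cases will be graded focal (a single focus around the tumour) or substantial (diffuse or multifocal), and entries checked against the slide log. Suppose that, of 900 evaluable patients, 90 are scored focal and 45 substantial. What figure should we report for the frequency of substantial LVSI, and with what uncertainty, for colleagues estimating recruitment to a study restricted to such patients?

Let's put the arithmetic up first. We have 45 of 900, or 5.0%, with a Wilson 95% interval of about 3.8–6.6%. Now imagine that recruitment falls well short, although masking held and every entry matched the log. We work back to the reading itself. Each case was seen once, so none of our checks shows whether another pathologist would agree.

Could mimics explain the shortfall? Retraction and displaced tumour can be hard to distinguish from invasion, and recording them separately does not standardise the judgement. Diffuse cases should be fairly secure, but under our definition, one disputed focus can move a case between focal and substantial. If a fifth of our 90 focal cases moved up, we would have 7.0%. If a third of the substantial cases moved down, we would have 3.3%. These are illustrations, but shifts of that order are plausible for this judgement and are as large as the sampling error. Opposing errors partly cancel, but a panel's shared threshold does not average away over 900 patients.

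The eligibility definition matters for the same reason. Our multifocal category can include two foci, whereas a study requiring five or more involved vessels would probably accept fewer patients.

So we report 5.0% (45/900; 95% interval 3.8–6.6%), stating that it comes from single readings under this definition and that the interval covers sampling error only. That means about 20 patients screened per eligible patient in a similar population, but the uncertainty for recruitment is wider. Colleagues should test their plans against a rough 3–7%, or about 14–33 screened per eligible patient, before allowing for consent and other exclusions. To replace that rough range with a measured one, we should have the 135 positives, the flagged mimics and a sample of negatives independently reread using the new study's criteria.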